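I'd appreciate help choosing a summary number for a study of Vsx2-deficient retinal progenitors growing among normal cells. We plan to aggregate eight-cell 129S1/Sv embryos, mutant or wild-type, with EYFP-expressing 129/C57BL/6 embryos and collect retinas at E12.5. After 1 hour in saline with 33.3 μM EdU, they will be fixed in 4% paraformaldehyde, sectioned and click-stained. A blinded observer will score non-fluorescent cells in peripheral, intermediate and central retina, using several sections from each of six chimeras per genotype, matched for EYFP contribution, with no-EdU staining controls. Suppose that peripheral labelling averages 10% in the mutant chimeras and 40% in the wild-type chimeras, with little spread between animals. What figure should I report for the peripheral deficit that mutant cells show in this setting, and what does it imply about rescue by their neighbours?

My first thought is whether the EYFP partner, with its mixed background, could be a poor neighbour that depresses proliferation. But both genotypes get the same partner at matched contributions, so a general effect is already built into the control. To explain a fourfold gap, the partner would have to suppress mutant cells strongly and selectively. Wild-type cells labelling at 40% after one hour look like a healthy cycling population, so I see little reason to suspect a hostile environment.

Next I wonder about identifying cells by absent fluorescence, since the copper in a click reaction can dim EYFP. If normal partner cells were scored as untagged, they would pull the mutant value upwards, making the true deficit larger. That could not create this gap, and a consistent 10% leaves limited room for such contamination. Provided the EYFP patches remain distinct after staining, I wouldn't adjust for it.

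I also consider the denominator, because postmitotic neurons lower a labelling index. At E12.5, however, differentiation is concentrated centrally, and Vsx2 loss delays it, so extra neurons are not a plausible explanation for low peripheral labelling. The index is also calculated within the untagged population, so having fewer mutant cells doesn't itself lower it.

I would report a 75% reduction in the peripheral EdU labelling index, meaning that mutant cells label at one quarter of the control level. I'd give the underlying 10% and 40%, a difference of 30 percentage points, with an interval based on the six animals per genotype. Normal neighbours have not restored normal S-phase labelling by E12.5, which supports a substantial cell-autonomous requirement for Vsx2 in the periphery. Whether they provide some partial rescue would require comparison with non-chimeric mutant retinas, so the remaining 25% should not be described as the amount rescued.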